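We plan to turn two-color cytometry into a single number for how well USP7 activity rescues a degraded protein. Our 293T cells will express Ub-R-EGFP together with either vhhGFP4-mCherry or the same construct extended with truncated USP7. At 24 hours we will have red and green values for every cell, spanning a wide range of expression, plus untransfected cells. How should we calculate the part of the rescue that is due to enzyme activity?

The two constructs differ by a whole protein domain held tightly on the reporter, so their difference includes more than catalysis.

At a given mCherry level, let A, N and D be the GFP obtained with the active fusion, the nanobody alone and a catalytically dead fusion. Then:

A − N = (A − D) + (D − N).

Only the first term isolates the effect of a working active site. With wild-type vhhGFP4 in this system, D approaches A, so the second term dominates. Shielding of the reporter may explain this, but the equation holds whatever the cause.

You must therefore measure D and also bring it down, since A − D is otherwise a small difference between large readings. The nanobody mutation R35Q does so while retaining roughly half the active fusion's stabilizing activity.

For each construct, bin cells logarithmically by mCherry and fit a four-parameter curve to GFP. Find the mCherry level, x, that crosses a GFP threshold set from untransfected cells. Report x(dead)/x(active) for the R35Q pair, giving a lower bound if the dead fusion never crosses.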